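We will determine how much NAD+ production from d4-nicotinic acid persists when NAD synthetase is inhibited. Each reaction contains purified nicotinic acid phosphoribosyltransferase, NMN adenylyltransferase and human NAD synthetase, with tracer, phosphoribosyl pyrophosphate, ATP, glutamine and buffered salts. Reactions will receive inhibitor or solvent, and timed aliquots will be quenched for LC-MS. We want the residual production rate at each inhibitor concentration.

**Choice of readout.** Labeled NAD+ can understate synthesis under a synthetase block when BST1 exchanges the base of nicotinic acid riboside for unlabeled nicotinamide, as may happen in intestine. These defined mixtures contain neither an exchange enzyme nor nicotinamide. Every new NAD+ molecule must take its pyridine ring from the tracer, so labeled product is the appropriate measure.

**Analysis.**

1. We will quantify labeled NAD+ against a standard curve. It should appear as M+4, since no redox cycling is present to remove deuterium.
2. We will subtract the signal in blanks prepared without synthetase.
3. We will fit product against time over the linear range, after confirming that the synthetase limits the coupled reaction.
4. We will calculate residual production as 100 × (rate with inhibitor ÷ rate with solvent).
5. We will plot that percentage against inhibitor concentration, with confidence intervals from independent runs.

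**Interpretation.** A decline in labeled product will be read directly as a decline in NAD+ synthesis. Reactions without measurable labeled product will be reported as below the detection limit.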